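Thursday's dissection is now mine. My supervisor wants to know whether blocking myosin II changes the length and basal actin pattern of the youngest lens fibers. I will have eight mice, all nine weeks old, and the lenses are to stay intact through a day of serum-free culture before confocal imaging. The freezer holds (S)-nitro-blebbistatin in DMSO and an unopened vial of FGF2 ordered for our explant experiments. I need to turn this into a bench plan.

My most important choice is the FGF2 level, because it determines what the controls look like. Explants get around 100 ng/mL to differentiate, but I only need maintenance, which takes about 1 ng/mL. FGF restrains Rac-dependent protrusions. With none, I would get distorted hexagons, extra protrusions and stress fibers. With even 5–25 ng/mL, I would get crowded, overly quiet tips that could conceal the drug's effect.

1. I'll make one medium for all wells: M199, 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B. Each 10 mL gets 10 µL of FGF2 stock, prepared at 1 µg/mL in PBS with 0.1% BSA.
2. I'll start nitro-blebbistatin at 40 µM and check that this is below its toxic level in my medium. Rounding up to 50 µM would make fibers abnormal. Controls get equal DMSO, at most 0.2%.
3. I'll fix a few lenses straight away as references, and incubate the rest for 24 hours at 37°C in 5% CO₂.
4. Fixation will be in 10% neutral buffered formalin for three hours to overnight. Staining follows overnight at room temperature, using phalloidin and Hoechst in PBS with 1% Triton X-100.
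5. I'll align reference and DMSO images at the fulcrum. The youngest fibers should have smooth hexagonal bases, while those reversing curvature should send lamellipodia posteriorly. Spiky hexagons with stress fibers would suggest insufficient active FGF2, and compressed tips with absent lamellipodia would suggest a surplus. Either sends me to a series of 0, 0.5, 1 and 5 ng/mL to find the nearest match.
6. Only then will I read the treated lenses, where shorter fibers and apically displaced nuclei in optical sections will indicate successful inhibition.

The doses rest on sparse, largely visual evidence, and my vial is untested. Even 1 ng/mL may trim normal lamellipodia, so I can't skip the fresh references.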